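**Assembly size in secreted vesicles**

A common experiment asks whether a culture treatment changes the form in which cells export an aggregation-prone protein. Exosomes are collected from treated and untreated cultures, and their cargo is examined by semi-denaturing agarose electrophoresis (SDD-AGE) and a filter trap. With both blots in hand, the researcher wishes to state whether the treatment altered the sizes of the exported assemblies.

Both assays favor large, detergent-resistant material and can miss marked changes in small oligomers. Before adding detergent, treat exosomes in PBS, matched for target protein, with 0.005% glutaraldehyde for 15 minutes at 37°C. Quench with Tris, run SDS-PAGE, and immunoblot, then compare the proportions of monomer, oligomer bands, and larger species. Process exosomes and lysate from cells containing only the soluble protein alongside. Such exosomes may produce a smear that their lysate lacks, so smearing by itself does not establish aggregation.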